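CD4 staining is meant to pick out helper T cells. Carry a mouse panel over to rat spleen, however, and it also picks out most marginal zone B cells, which carry CD4 in that species. Your T-cell count comes out too high.

Similarly, βIII-tubulin staining is meant to measure axons growing from cultured retina. After the blood supply has been interrupted, more glia migrate out, some bearing the same protein, and regrowth looks better than it is. Both markers earned their reputations in one setting and were put to work in another.

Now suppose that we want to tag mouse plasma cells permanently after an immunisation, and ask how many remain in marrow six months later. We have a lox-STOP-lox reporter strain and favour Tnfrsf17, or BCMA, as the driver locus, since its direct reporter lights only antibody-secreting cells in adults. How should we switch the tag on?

Notice that specificity was established in adults, while the locus is present from conception. Wherever validation leaves a gap, other cells may qualify. The embryo is our rat spleen, our injured retina, and its descendants would pass as surviving plasma cells. There is one difference: these impostors stopped expressing the marker long ago, so we must control when tagging happens.

As it turns out, BCMA is briefly transcribed at the 4- to 8-cell stages, and constitutive BCMA-Cre labels the whole mouse, probably for that reason. No adult reporter could warn you. So read a driver's expression stage by stage, from oocyte through early post-implantation. Here, try CreERT2, induced in immunised adults. Validate the line by checking that uninduced controls stay dark and that freshly tagged cells are CD138+TACI+.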